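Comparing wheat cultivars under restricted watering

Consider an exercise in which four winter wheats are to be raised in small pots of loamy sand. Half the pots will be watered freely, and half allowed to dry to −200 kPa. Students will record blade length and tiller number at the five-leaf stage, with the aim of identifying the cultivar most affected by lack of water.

Stunting alone cannot identify that cultivar. Drying this far can make loamy sand about three times as resistant to penetration, and such resistance restricts wheat growth even where water and nitrate abound. Prepare additional planted pots for each treatment. Once the dry ones reach target, measure root-zone resistance in both sets with a 2 mm, 30° cone penetrometer. This detects hardening, although its contribution relative to water deficit or reduced nitrate remains unresolved. Always record resistance with matric potential, and describe the result as sensitivity to soil drying unless the stresses have been separated.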